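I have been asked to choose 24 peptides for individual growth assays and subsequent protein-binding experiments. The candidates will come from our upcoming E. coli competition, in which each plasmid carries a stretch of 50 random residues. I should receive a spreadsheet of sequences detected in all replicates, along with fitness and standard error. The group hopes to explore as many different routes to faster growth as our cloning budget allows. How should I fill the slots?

My instinct is to take the top 24 rows, but those could be largely one peptide in slightly different spellings. Near-identical relatives can get through the read filter and appear in every replicate, so reproducibility will not weed them out. The biggest family could occupy about a fifth of the spreadsheet. If it does well, I could spend most of our budget testing one lead.

I need families before I need a ranking. I'll count residue differences for each pair, including any in the constant flanks, and build single-linkage clusters. I'll sweep the cutoff from 6 to 29 and pick a value where the assignments stay put. Then I'll tabulate family sizes and see how many apparent winners belong to the largest ones.

Each family will be represented by its member with the greatest 1/SE², since the highest fitness value might just be noisy. My summary will give sequence and family totals. I'll rank the significantly rising representatives by fitness and order the top 24, or all of them if fewer qualify.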